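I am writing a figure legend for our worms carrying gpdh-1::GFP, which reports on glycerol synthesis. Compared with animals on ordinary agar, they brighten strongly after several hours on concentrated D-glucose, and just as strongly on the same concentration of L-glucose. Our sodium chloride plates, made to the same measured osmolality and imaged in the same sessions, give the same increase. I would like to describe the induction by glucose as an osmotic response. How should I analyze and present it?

Most people would first compare the two sugars and call their agreement osmotic, and here that conclusion holds. It becomes unsafe when glucoses are the only solutes tested, because L-glucose can share nonosmotic effects with D-glucose. An independent osmolyte such as sorbitol must then decide the matter. Your salt plates already show that an unrelated solute produces the whole response at equal osmolality.

Plot all four conditions, and give confidence intervals for each treatment against ordinary agar and each sugar against salt. Then describe the induction as most likely osmotic, as you intended.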